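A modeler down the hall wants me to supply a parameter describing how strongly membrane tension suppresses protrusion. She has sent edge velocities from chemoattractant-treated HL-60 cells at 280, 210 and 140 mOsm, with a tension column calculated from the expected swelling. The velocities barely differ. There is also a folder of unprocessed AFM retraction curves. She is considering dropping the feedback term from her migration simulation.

I cannot fit a slope until I know that tension varied. These cells can buffer a twofold dilution, so her three conditions may be mechanically alike. The evidence for that is limited and labs disagree, which makes the AFM folder my first stop. I will extract each cell's tether forces and calculate its tension ratio as (F after/F before)². If the ratios stay near one, we need stronger dilutions, down to about 70 mOsm, until force reliably rises. Only then can I fit velocity against measured tension and judge her feedback term.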